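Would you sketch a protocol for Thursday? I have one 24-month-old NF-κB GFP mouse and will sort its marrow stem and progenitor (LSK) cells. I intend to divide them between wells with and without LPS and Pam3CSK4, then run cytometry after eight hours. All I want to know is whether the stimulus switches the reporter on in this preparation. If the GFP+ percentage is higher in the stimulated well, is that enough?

Yes, percent GFP+ suits this question. It becomes misleading when used to compare basal signaling in fresh hematopoietic stem cells from mice of different ages. There, in one NF-κB GFP line, the percentage decreases with age despite increases in endogenous readouts. You are asking about an acute response within a single LSK preparation, and in that same line stimulation induces GFP in most cultured LSK cells from both young and old animals.

Here is how to run it.

1. Harvest the marrow and sort live, lineage-negative, Sca-1-positive, c-Kit-positive cells. Collect the whole population without selecting on GFP.

2. Mix the suspension and divide it into equal aliquots in the same medium. This pairing matters most, since it gives both conditions the same starting mixture of cells from the same animal.

3. Add LPS to 200 ng/ml and Pam3CSK4 to 1 µg/ml in one aliquot. Give its partner the same volume of vehicle.

4. Incubate them side by side for eight hours. The unstimulated aliquot is your baseline, because it has had the same handling and time in culture.

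5. Wash both samples and acquire them with identical cytometer settings. Apply the same live, single-cell gate and the same GFP threshold to each.

6. Calculate the percentage for each aliquot as 100 × GFP+ live cells / all live cells. Subtract the unstimulated value from the stimulated value to express induction in percentage points, and show both original values beside the difference.

Counting cells that cross a threshold is just what is needed when the question is whether a stimulus turns them green. You do not need an endogenous panel or colony assays to answer it. Go ahead on Thursday as planned, and report a rise over the paired control as acute reporter induction in these old LSK cells.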